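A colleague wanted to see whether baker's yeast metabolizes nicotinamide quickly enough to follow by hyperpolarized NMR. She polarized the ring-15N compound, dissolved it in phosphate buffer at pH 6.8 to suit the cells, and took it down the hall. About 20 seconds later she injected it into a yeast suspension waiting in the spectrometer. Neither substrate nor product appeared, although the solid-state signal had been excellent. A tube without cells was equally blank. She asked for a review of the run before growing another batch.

Most people would first switch to D2O, filter out the radical or carry the syringe in a magnet. None of these is likely to recover her signal. In neutral solution, the ring nitrogen loses its polarization within seconds at low field, so it was gone before reaching the yeast. Proton exchange is the suspected cause, though that is unproven.

What matters most is making the journey at pH 12–13 in ordinary water. The low pKa is no guide, as the lifetime keeps increasing through the alkaline range. She should proceed as follows.

1. She should keep her stock free of alkali, since hydrolysis would create nicotinate that could be mistaken for a yeast product.

2. Her solvent should contain 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, set to pH 13. Heavy water would give her less polarization and a shorter T1 here.

3. She should confirm pH 12–13 after a practice dissolution and use that sample to find how much acid restores the cells' pH.

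4. She should carry a fresh sample while it is alkaline, with no need for a magnet or protective additive, and first detect it without cells or acid. The peak should lie near 300 ppm. She can correct its decay for flip angle α and pulse spacing TR with 1/T1 = 1/T1obs + ln(cos α)/TR, expecting roughly half a minute at 9.4 T.

5. For the yeast run, she should add the measured acid at the magnet, mix completely, inject and acquire at once. Shaking for several seconds in the stray field can waste most of the signal, while uneven mixing can produce a misleading second peak.

Labs have had differing results with alkaline transfer. She should therefore verify that signal survives the whole sequence, including neutralization, in a cell-free tube before drawing conclusions about metabolism.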